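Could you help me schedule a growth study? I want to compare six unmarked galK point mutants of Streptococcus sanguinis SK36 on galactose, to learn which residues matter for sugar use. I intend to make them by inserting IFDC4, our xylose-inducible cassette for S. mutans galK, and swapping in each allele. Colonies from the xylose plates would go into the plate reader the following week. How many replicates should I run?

Start with three independent cultures per confirmed mutant, but change how you make the mutants first. IFDC4, the fst-sm cassette with XylR(A7T), fails to select at galK in SK36, even though it works at galK in S. mutans and S. gordonii. Your xylose colonies would largely retain the insertion, and six supposed point mutants could all give you the growth curve of a disrupted gene. Replication would not fix that.

1. Choose another selection method. Skip the parE toxin cassette, which also fails here. The A7S version is no safe substitute, since it is much weaker than A7T at spxB in this strain.
2. Insert your candidate at galK and sequence the entire cassette.
3. Plate dilutions of several independent clones with and without the selecting agent, alongside plain SK36 and a strain in which that method works.
4. Keep a clone that grows normally without selection and falls roughly a thousandfold or more with it. Any replacement method has to earn its place this way.

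Make all six alleles from that clone, sequence them, and then book the plate reader.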